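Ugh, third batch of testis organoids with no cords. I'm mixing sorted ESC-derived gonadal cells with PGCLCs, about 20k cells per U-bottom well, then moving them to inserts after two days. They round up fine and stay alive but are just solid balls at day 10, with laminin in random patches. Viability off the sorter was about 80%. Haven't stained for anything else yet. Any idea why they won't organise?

My best bet is too few committed Sertoli cells. They drive cord formation, and ovarian-style protocols give mostly FOXL2-positive cells even from XY lines unless you inhibit WNT. Patchy laminin fits that, while your viability is adequate and PGCLCs aren't needed for cords.

Before another batch, section your day 10 organoids and stain for SOX9, AMH, FOXL2 and NR2F2. If SOX9/AMH double-positive cells are scarce, or FOXL2 dominates, fix the differentiation. Confirm the line has kept its Y. For mouse cells on the ovarian somatic cell protocol, add 20 µM IWR-1 from day 4, keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and sort around day 8. The customary 2 µM may be too little, and extra FGF9 is no substitute. This gives Sertoli-like cells, but whether they can build cords unaided is uncertain.

If Sertoli cells are plentiful but NR2F2 cells are rare, your sort is probably excluding the interstitial and peritubular precursors that help build the basement membrane. Add back 20 to 30% reporter-negative cells or fetal testis interstitial cells.

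If both are present, suspect the culture conditions. Keep the aggregates at the air-liquid interface under only a thin film, try 10% KSR instead of serum, and hold PGCLCs to about a tenth of the mix.

Alongside the next run, reaggregate 20,000 dissociated E12.5 to E13.5 testis cells, which should form cords within a week. If they do, your derived cells are the problem, and if they don't, it's the conditions. Those fetal somatic cells are also your fallback for supporting the PGCLCs.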